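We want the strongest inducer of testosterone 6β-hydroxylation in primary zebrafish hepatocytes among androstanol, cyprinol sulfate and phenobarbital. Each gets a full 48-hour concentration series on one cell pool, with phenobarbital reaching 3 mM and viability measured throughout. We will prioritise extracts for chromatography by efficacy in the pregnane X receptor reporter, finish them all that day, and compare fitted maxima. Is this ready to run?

Millimolar phenobarbital raises the question of toxicity, but your viability measurements will reveal that.

The other thing I notice is that one cell type is setting priorities for another. A compound can excel in a convenient assay and disappoint in cells that treat it differently. Here the reporter is a fair guide to concentration, yet phenobarbital gives roughly double the hepatocyte activity of androstanol, the better reporter agonist, perhaps because liver cells consume the steroid.

To mislead you, though, the reporter ranking would have to exclude a candidate or replace a measurement. Yours only orders a queue, and the winner comes from complete hepatocyte curves. Go ahead as written.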